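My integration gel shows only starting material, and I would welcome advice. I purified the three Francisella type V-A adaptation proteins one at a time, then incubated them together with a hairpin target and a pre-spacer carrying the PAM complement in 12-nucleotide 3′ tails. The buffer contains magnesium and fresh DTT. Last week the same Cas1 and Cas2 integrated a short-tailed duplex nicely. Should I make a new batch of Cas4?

Test the existing batch before replacing it. Cas1 can silence healthy Cas4 when the separate proteins are mixed, leaving tails that cannot integrate. Compare cleavage by 5 µM Cas4 with and without 1 µM Cas1. Cutting only in its absence indicates inhibition.

If so, let Cas4 have the pre-spacer to itself for 30 minutes at 18 °C, shortening the treatment if the DNA disappears. Only afterwards supply 1 µM Cas1, 5–10 µM Cas2 and target for 30 minutes at 30 °C. Alternatively, co-express and co-purify all three proteins.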